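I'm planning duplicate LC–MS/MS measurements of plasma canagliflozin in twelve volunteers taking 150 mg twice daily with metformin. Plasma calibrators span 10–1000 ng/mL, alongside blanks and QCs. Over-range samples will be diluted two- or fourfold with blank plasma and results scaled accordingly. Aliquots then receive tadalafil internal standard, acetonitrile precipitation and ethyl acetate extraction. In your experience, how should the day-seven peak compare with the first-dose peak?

Canagliflozin peaks about one to two hours after dosing and has a terminal half-life of roughly 11–13 hours. Twelve-hourly dosing would give twofold accumulation if that half-life governed the whole curve, but concentrations fall faster during distribution, so the peak accumulates less. Day seven is well into steady state, and metformin has no important effect on this.

A 150 mg dose should give a first peak of roughly 1,000–1,600 ng/mL, so many peaks will need dilution. Could that distort the comparison? Blank plasma preserves the matrix, and tadalafil is added afterwards, so its concentration stays correct. Pipetting contributes perhaps 1–3% error, small beside an expected rise of tens of percent. Fourfold dilution extends coverage to 4,000 ng/mL, which should accommodate nearly every peak while keeping readings far above the quantification limit. An over-range QC diluted alongside the samples provides the routine confirmation.

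The day-seven peak should therefore be moderately higher, roughly 1.3–1.5 times the first-dose peak, or around 1,400–2,300 ng/mL, and the scaled results should show this faithfully. Use fourfold dilution for day-seven peak samples and summarise the twelve within-person ratios as a geometric mean.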